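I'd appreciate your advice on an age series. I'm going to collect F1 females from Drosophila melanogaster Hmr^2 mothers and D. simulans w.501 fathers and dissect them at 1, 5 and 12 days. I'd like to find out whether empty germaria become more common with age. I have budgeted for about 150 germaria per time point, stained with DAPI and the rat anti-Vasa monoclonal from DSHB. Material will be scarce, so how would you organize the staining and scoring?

Before you spend any hybrids, get an anti-Vasa that detects both the melanogaster and simulans proteins. Your monoclonal does not show stem cells or other germ cells through stage 3 in this cross, although it lights up later chambers. You could mistake a still-occupied germarium for one that had run out, and miss a real decline with age.

Use your parental stocks to verify that a cross-reactive rabbit polyclonal labels germaria in each species. For the hybrids, a workable protocol is 3.7% formaldehyde for 30 minutes, followed by the polyclonal at 1:500. Adjust laser power and gain on hybrid germaria. If you have spare channels, alpha-spectrin will show spectrosomes and fusomes, and Traffic jam will distinguish somatic cells.

Don't be alarmed when most germaria are still empty, as that is how this cross behaves. If you also include the monoclonal, any germarium it stains specifically counts as occupied. Record a germarium as empty only when the validated polyclonal shows no germ cells, and build your age curve from those calls.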